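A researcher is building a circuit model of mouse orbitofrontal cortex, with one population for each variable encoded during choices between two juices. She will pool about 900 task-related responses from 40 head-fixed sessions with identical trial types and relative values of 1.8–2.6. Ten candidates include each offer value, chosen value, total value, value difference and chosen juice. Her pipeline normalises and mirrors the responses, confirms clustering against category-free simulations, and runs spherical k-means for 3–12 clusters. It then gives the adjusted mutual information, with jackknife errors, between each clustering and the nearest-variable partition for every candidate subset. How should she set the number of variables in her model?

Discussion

The quantity needed is the number of distinct signals in the population, whereas adjusted mutual information measures agreement between two partitions. The chance correction removes the automatic reward for having more groups, so the scores are a reasonable starting point. Four details determine how far they can be trusted.

First, pooling sessions shifts the value-dependent candidate vectors. With identical trial types and relative values confined to 1.8–2.6, this should mostly broaden clusters without creating new ones. Second, mirroring gives each variable a positive and a negative pole. Twelve clusters therefore accommodate about six variables, which is adequate unless the best solution sits at that limit, and clusters must not be counted as populations.

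Third, chosen value and total value are strongly correlated. Merging such neighbours can give a coarse partition that agrees beautifully with k-means, while separating them puts a noisy boundary through a dense region and lowers the score. The peak can therefore undercount real variables. Jackknife errors describe sampling variability and will not reveal that bias, and rejecting category-free simulations establishes only that some categories exist.

Fourth, the named candidates come from a juice-based description suited to monkey orbitofrontal cortex. In mice licking left or right, side may be a major signal. Every response is assigned to its nearest candidate however poor the match, so an omitted variable need not announce itself. This matters if the remaining candidates and the trial types ignore side.

She should take the smallest subset scoring within jackknife error of the best as provisional, with two precautions. She should ensure that side is represented in both trial types and candidates. She should also run synthetic populations containing known numbers of variables, with her noise and relative values, through the same pipeline. If the rule recovers those numbers, she can adopt its answer with reasonable confidence. If larger populations collapse to the same answer, it is a lower bound, and she should build the larger circuit too.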